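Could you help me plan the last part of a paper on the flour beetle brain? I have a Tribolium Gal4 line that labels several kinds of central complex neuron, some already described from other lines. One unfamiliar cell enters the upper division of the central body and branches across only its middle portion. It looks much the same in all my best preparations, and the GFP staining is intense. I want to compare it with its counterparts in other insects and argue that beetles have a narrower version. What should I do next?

Start with those already described neurons. Measure arbor width over neuropil width, and compare each type between your line and the others. Several types shortened only in yours would suggest that the driver disturbs growth. Intense staining in many beetles cannot exclude this, because they all carry it.

Next, label your cell with an independent driver and the same reporter, matching it by soma and tract. Claim a narrow arbor only if it recurs there, and use the full width if that appears instead. Without confirmation, call the form putative and possibly an underestimate.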